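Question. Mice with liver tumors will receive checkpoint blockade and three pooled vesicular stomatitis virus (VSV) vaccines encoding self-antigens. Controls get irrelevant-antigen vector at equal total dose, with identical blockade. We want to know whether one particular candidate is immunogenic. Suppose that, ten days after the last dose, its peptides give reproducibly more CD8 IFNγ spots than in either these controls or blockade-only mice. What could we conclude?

Model answer. Blockade can expand antitumor T cells unaided, but both comparison groups receive it too, so it cannot alone explain the excess.

The assay is read once, on the antiviral timetable, and such borrowed deadlines can make a lagging response pass for a missing one. Indeed, responses to a VSV-encoded self-antigen can grow between days 10 and 30, and at pooled doses may be detectable only late.

For that to mislead us here, however, the early result would have to be negative. This one is positive, and further growth could change its size without changing the answer. We would conclude that the candidate is immunogenic in this regimen, and advance it on the day 10 result.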